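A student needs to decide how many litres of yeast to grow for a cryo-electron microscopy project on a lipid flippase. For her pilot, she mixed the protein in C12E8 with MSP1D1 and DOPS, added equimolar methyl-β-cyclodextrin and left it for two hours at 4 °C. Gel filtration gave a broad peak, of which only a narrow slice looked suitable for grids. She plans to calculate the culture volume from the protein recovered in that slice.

Repeat the pilot with assembly at 30 °C before calculating any culture volume.

**1. How should she repeat it, and why?**

She should prewarm the mixture for 5 minutes, mix in the equimolar cyclodextrin in one portion, and keep it at 30 °C for 10 minutes, or 15 at millilitre scale. Centrifugation and gel filtration then follow in the cold. Although DOPS is fluid at 4 °C, cyclodextrin gives fewer well-formed discs there, probably because lipid cannot rearrange as fast as detergent disappears. Her present recovery could therefore lead her to grow more yeast than necessary.

**2. Could she simply apply a correction factor?**

No, because the temperature effect is established for empty discs and its size for loaded ones is unknown. She must measure recovery in fractions where flippase and scaffold coelute ahead of empty discs.

**3. How does she reach a trustworthy volume?**

She first checks that discs resolubilised with detergent and substrate retain the original turnover per enzyme. The litres required then equal the protein needed for grids divided by the product of purified yield per litre and the new fractional recovery.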